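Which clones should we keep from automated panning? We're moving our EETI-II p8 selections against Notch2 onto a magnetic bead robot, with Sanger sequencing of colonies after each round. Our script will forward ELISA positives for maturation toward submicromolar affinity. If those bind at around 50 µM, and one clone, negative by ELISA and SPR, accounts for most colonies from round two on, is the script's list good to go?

Test that frequent clone first. Such a clone can bind too faintly for screening yet produce submicromolar offspring, so your script could discard a good parent. Run one bead pan with matched inputs of it and unmodified scaffold phage, with and without Notch2, and titer directly. Add it if recovery requires Notch2 and exceeds the scaffold's. Colony counts don't establish it as the better parent, so mature your strongest positive too. For both, randomize the previously fixed loops on p8, then switch to p3, and compare the folded synthetic descendants by SPR.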